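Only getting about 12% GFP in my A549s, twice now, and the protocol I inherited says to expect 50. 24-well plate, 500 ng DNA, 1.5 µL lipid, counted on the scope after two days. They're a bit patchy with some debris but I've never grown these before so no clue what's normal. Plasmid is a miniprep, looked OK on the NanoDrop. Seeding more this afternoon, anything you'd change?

I'd change the DNA first. Minipreps often carry endotoxin, which the NanoDrop can't detect and which can lower both efficiency and survival. Use an endotoxin-free prep, or borrow a GFP plasmid that transfects well for someone else.

This afternoon, seed wells at 50,000 and 80,000 cells in 500 µL without antibiotics, and use whichever is 70 to 80% confluent tomorrow. Leave the plate level on the bench for 15 minutes so they settle evenly. Healthy A549s form a flat cobblestone layer with few floaters, so your debris may mean transfected cells are dying.

Tomorrow, compare old and clean DNA at 250 and 500 ng, with 2 or 3 µL lipid per µg. Make complexes in serum-free medium, include P3000 if you're using Lipofectamine 3000, and change the medium after 4 to 6 hours. Keep one untreated well and one with lipid alone.

Look at both 24 and 48 hours, counting against a Hoechst stain, and ask whether that 50% came from flow cytometry, which detects dimmer cells. If green cells appear and then vanish even with clean DNA, lipofection may be triggering apoptosis. Use the lower dose or, unless you're studying cell death, test the caspase inhibitor Q-VD-OPh at 10, 30 and 100 µM against matched DMSO, from 20 minutes before the complexes until counting. If untreated cells also look rough, test for mycoplasma and thaw a fresh vial.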